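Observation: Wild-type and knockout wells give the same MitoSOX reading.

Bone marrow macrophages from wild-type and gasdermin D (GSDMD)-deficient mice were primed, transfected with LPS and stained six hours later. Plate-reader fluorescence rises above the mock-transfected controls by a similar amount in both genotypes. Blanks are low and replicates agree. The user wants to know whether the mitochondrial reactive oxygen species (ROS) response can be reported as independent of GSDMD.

Possible cause: Wild-type cells burst during pyroptosis, while knockouts remain in the well. If half the wild-type cells are gone, the rest could be twice as bright without any difference in the total.

Remedy: Repeat the assay with and without glycine. It holds off rupture but leaves GSDMD pores working, so the activity of interest is preserved.

1. Plate mock and stimulated wells of each genotype for both glycine conditions, plus wells for complete lysis.
2. Add glycine to 5 mM an hour before transfection. Include it in every later solution for those wells, including stain, washes and reading buffer.
3. At six hours, before staining, assay supernatants for lactate dehydrogenase (LDH). Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated).
4. Proceed only if glycine brings wild-type release close to knockout release. If it does not, transfect less LPS or stop sooner. SYTOX cannot replace this check, because it enters through pores.
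5. Stain with 2 µM MitoSOX for 30 minutes at 37°C. Wash gently and read in imaging buffer at 510/580 nm.
6. Subtract blanks, then divide each value by the mock value for its genotype and glycine condition.
7. Repeat independently and test the genotype-by-glycine interaction by two-way ANOVA.

Verification: Confirm that cell counts are similar and that glycine alone does not shift fluorescence. MitoTEMPO, given at 20 µM an hour before stimulation, should reduce the response. Image some wells for nuclear dye, since protected cells can be permeable and have depolarized mitochondria.

Interpretation: If wild type reads higher only with glycine, lysis was probably masking a GSDMD contribution. Continued equality with matched LDH argues against a large contribution at that time.

Limits: The evidence is thin and comes from bacterial infection, so step 4 is essential for transfected LPS. Glycine does not prevent detachment or apoptosis, and it cannot show whether GSDMD damages mitochondria directly.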